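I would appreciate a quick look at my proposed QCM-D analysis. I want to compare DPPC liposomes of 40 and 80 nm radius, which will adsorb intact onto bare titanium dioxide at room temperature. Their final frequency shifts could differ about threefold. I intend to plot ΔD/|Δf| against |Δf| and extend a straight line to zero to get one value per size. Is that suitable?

Your liposomes will rest directly on the oxide, and that makes your plan the right one. Intercepts become window-dependent for tethered liposomes and exosomes, whose ratio follows a power law and calls for comparison at equal |Δf|. Directly adsorbed liposomes do not drift that way.

Run both sizes in the same buffer, with a common overtone and normalization, and zero the signals just before adsorption. Fit your line to the low-coverage points that stand clear of noise, extend it to zero frequency shift, and compare the two intercepts.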